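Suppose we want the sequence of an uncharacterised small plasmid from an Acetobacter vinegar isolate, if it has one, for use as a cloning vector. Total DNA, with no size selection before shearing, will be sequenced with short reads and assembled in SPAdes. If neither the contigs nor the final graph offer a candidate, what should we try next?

One might fear that small molecules were removed by size selection, but the intact DNA undergoes none.

Consider instead that both places searched lie downstream of one procedure. Varying everything except the faulty component just reproduces its error. In flies, differently built gene-rescue constructs can all disrupt a behaviour because they retain one regulatory fragment, whose mode of interference is unknown.

Our unchanged component is the SPAdes assembly step, and trusting it could mean abandoning a useful isolate. In E. coli it can eliminate a plasmid from contigs and graph alike, though the reads contain enough to reconstruct it. Whether that applies to this isolate must be checked from the reads.

Lacking a reference, reassemble them with plasmidSPAdes and screen candidates for chromosomal sequence. If nothing emerges, try other k-mer settings or another assembler, since plasmidSPAdes misses plasmids whose depth resembles the chromosome's. Test doubtful candidates by PCR on the sequenced extract.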